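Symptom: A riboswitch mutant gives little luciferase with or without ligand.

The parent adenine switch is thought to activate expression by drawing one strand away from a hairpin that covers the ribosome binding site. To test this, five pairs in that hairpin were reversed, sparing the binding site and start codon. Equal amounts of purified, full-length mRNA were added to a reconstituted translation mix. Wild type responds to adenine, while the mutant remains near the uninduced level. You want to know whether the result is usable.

Most people would first check the RNA and the translation mix, then accept the mutant as locked off. That is the right course here.

Reversing several pairs at once deserves more suspicion when the hairpin is an intrinsic terminator and the signal depends on RNA polymerase stopping there. Such a hairpin can remain fully paired yet lose its ability to terminate, making an intended off mutant bright. In that setting, you would build up the reversals individually and test every altered terminator with the aptamer removed.

These reactions, however, begin with finished mRNA. Nothing is being transcribed, so terminator readthrough cannot contribute to the signal. There is no reason to build a panel of terminator controls. Complete the routine checks instead.

1. Verify the template sequence, including the luciferase coding region. A stray mutation there could also lower the output.
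2. Run both RNAs on a denaturing gel and confirm their concentrations. Each should give one band of the expected length.
3. Refold the two preparations identically, using the same magnesium concentration and the same incubation with adenine or solvent.
4. Translate them side by side from one master mix, in replicate, and include a reaction without RNA. Read them while the signal is still rising linearly.
5. Subtract the blank and divide each value by that of induced wild type. Compare the mutant with both wild-type levels.

If the RNA is degraded or the template is wrong, remake it and repeat the assay. Otherwise, the responsive wild type shows that the mix and ligand are working, and the flat, low mutant signal is the expected outcome. Report that it supports a role for the competing pairing in exposing the ribosome binding site. The mutant does not need to be redesigned.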